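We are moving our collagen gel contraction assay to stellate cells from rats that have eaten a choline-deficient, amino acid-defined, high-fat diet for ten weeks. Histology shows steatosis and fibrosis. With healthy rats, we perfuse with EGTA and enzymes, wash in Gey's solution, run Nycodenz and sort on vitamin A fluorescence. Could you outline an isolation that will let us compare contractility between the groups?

Ten weeks on that diet means the liver may already contain bacteria. In mice, such livers can contaminate cultures despite good sterile technique, probably through translocation from the gut. The settings below come from mice, so confirm them in your rats.

1. Perfuse with plain EGTA buffer. Supplement everything afterward, including digestion, wash, gradient, staining and sorting solutions, with 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. This matters most, since filtration cannot remove what arrives inside the organ.
2. Begin with 375 U/mL collagenase I and 2 U/mL dispase. Scale up the mouse perfusion of 50 mL at 6 mL/min for the larger liver, then mince and incubate for 25 minutes at 37°C.
3. Centrifuge at 600 g for 15 minutes and discard the fat. Wash in PBS before Nycodenz, as Gey's solution can cost you cells.
4. Record blue fluorescence at 405 nm excitation and green at 488 nm, setting the green boundary with chow cells. Fibrotic livers can yield enlarged, apparently stellate cells packed with green droplets, which your vitamin A gate may pool with the others.
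5. Sort these fragile cells through a 100 µm nozzle at 25 psi. View 561 nm side scatter linearly, start with medium scatter, and check trial fractions microscopically. Keep cells with distinct droplets and reject opaque, diffusely bright ones.
6. Finish that day and load gels by manual live counts, because sorter totals run high.
7. Stain a sample for desmin, CD45 and F4/80, avoiding green labels, since macrophages could look similar.
8. Keep antibiotics in the medium and treat both groups alike, as effects on longer cultures are unknown.

Try this first with one rat per diet and a buffer-only well, looking for bacteria daily. Growth in the diseased preparation alone implicates the tissue, which you can examine by liver 16S qPCR.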